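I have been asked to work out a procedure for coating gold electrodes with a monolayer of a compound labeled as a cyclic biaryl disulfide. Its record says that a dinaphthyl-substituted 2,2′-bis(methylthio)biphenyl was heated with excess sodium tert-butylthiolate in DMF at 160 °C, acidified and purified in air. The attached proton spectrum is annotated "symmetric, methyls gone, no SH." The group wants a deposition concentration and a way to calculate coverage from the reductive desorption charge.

A spectrum like this arises whenever the methyl groups disappear and the two halves end up equivalent with no hydrogen on sulfur. Disulfide formation does that. So does expulsion of one sulfur to give a dibenzothiophene, which can be the main outcome for a 2,2′ substrate in thiolate this hot.

My coverage calculation would assume two gold–thiolate bonds per molecule. A dibenzothiophene offers no such pair of anchors, so the result would be meaningless. I need the sulfur count first, especially as little is known about how general the closure is.

I will request a soft-ionization accurate mass. The disulfide should be 30.047 below the precursor, the dithiol 28.031 below, and the dibenzothiophene 62.019 below. Bulk sulfur analysis can resolve any suspicion of fragmentation. Today I can reopen the spectrum and check the protons beside the biaryl bond, since a marked move downfield, into the region above δ 8, would suggest bay protons.

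If both sulfurs remain, I will write the coating procedure. Otherwise, I will suggest a shorter or cooler demethylation, monitored by mass.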